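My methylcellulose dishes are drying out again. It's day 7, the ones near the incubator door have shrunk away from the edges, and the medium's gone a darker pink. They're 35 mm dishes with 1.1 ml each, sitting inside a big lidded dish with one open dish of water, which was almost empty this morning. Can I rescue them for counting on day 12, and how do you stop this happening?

The mildly affected dishes may make it to day 12, but those that have shrunk from the edges are unlikely to give trustworthy counts. Water loss concentrates the medium, and rehydrating won't restore lost growth. The darker pink fits drying, possibly with some CO2 loss near the door.

Refill the water today, move everything to the back, and count now as a backup. For irreplaceable samples, you can try adding 0.1 to 0.2 ml of warm IMDM gently at the edge, though excess liquid makes colonies run together. Flag those dishes and leave them out of the main comparison. Check again on day 10, when mouse colonies are often scorable, and replate now if you have cells.

These are the likely causes, in order:

1. The water reservoir is too small. Use two or three open 35 mm dishes with 3 to 4 ml of sterile water each in a 150 mm outer dish, and top them up every three or four days.
2. The incubator is too dry. A water dish nearly emptying in a week suggests this, so check that the main pan is full and refill it weekly.
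3. Door openings or the fan are stripping moisture. Use a quiet incubator, keep dishes out of the direct airflow, and inspect the door gasket.

To tell these apart, put identical water dishes at the front and back and weigh them before and after 48 hours. Heavy loss from both points to incubator humidity, while loss mainly at the front points to position. If ordinary flasks are also turning pink or purple, check the CO2 independently.

If you're stuck with a busy incubator, use a clean plastic box with a loose lid and a generous tray of sterile water, leaving it unsealed so CO2 can enter. Spread each group's replicates across outer dishes too, so one dry spot can't take out a whole condition.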